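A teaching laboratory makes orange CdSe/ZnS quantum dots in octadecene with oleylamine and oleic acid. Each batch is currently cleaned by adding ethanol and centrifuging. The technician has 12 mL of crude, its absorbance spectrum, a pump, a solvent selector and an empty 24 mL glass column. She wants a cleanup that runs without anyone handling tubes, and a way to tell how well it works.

**Question 1. Should she pump the crude into a packed column with her usual ethanol?**

No, she should load with methanol onto hydrophobic beads. Ethanol takes up oil and precipitates the dots, but the agglomerates do not adhere on their own, so capture suffers. Methanol leaves the oil as a second liquid phase. Helped by oleylamine, that oil wets the beads and holds the dots in a film from which impurities can be extracted. Ethanol extracts more strongly and belongs at the end of washing.

**Question 2. What steps should she follow?**

1. Shake crude with beads and methanol under ultraviolet light. Look for glowing coated beads, without loose flocs or floating droplets.
2. Pack nonporous, octadecyl-silanized glass beads of 70–110 μm.
3. Inject a dye pulse, and call the volume that elutes 99.5% of its integrated signal VE.
4. Condition with methanol, then load 2 mL of crude together with methanol at up to 10 mL/min. Keep the glow within three quarters of the bed. If dots escape, check wetting and load less.
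5. Wash with about 2 VE of methanol.
6. Wash with about 0.5 VE of ethanol, stopping sooner if dots emerge.
7. Elute with hexane and collect the fluorescent fraction.

**Question 3. How should she judge the outcome?**

Recovery is product absorbance times volume, divided by feed absorbance times volume, using dilution-corrected first-exciton peaks. Removal is the mass of waste residue, dried overnight at 100 °C, divided by the crude mass. She can expect roughly four fifths for each, with a ten-minute cycle doing about the work of one precipitation and spin. These expectations rest on limited evidence from one formulation, so she should measure both, check quantum yield, and determine residual ligands by gas chromatography.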